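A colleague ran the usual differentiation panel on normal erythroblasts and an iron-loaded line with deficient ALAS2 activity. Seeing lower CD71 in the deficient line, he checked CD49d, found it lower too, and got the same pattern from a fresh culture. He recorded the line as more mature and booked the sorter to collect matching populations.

His conclusion could be backward. Such cells can lose both markers while staying immature, so CD49d provided no independent confirmation. Evidence for this is slim, and he needs his own slides to decide. He should stage blinded cytospins by nuclear condensation and size, then see whether differentiation with 1 mM 5-aminolevulinic acid raises heme, increases late forms and reduces ring sideroblasts. If the line lags, he should cancel the sort and use normal cells harvested earlier, when they look no more mature than the deficient ones.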